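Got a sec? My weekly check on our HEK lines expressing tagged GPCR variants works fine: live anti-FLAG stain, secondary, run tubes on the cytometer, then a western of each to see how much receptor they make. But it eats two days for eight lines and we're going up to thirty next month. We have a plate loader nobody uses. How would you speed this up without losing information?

I'd move to a 96-well plate on the loader and replace the routine western with a total receptor stain by flow. With directly conjugated anti-FLAG, thirty lines should take about half a day.

Grow the lines in a matching plate layout, lift with EDTA or enzyme-free buffer because trypsin can cut the tag, and transfer about 100,000 to 200,000 cells per well. Stain live with anti-FLAG and a fixable viability dye for 30 minutes on ice to measure surface receptor. For total receptor, give a parallel well the viability dye, fix in 2 to 4% formaldehyde for 15 minutes, then stain and wash in 0.1% saponin using the same antibody. Titrate it for each condition, starting around 1 to 5 µg/mL. Thirty lines take sixty wells, leaving room for parental cells and a reference line under both conditions.

Record percent positive and background-subtracted median fluorescence, normalised to the reference. The surface to total ratio then separates poor trafficking from poor expression, although it is a relative index because fixation changes staining. If your constructs also carry an intracellular tag or fluorescent protein, you can get both measurements from one well.

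What flow can't show is receptor size, so you would miss cleavage and glycosylation changes. Keep a western for each new line and any whose numbers shift, and run both methods on your current eight for a couple of weeks to confirm they agree. If you do need band patterns weekly, freeze lysates from the same harvest and batch them on two 26-well gels.

Try the loader with beads and spare cells first, checking for carryover with a blank after a bright well. HEKs settle and clump, so resuspend in about 200 µL with 2 mM EDTA and turn on mixing. The exception is if you use the M1 FLAG clone, which needs calcium to bind, so choose M2 or L5 when ordering the conjugate.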